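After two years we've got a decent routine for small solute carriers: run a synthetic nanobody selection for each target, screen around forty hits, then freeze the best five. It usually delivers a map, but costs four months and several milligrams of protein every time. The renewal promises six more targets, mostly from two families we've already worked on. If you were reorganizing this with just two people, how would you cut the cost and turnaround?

I'd stop selecting binders for every target and build one reusable fiducial strategy per family, keeping selections for the failures. Your existing structures are the main asset, because they show where a rigid attachment could go.

1. Spend the first two weeks testing what you own. Screen all six targets and a few orthologues by GFP-based FSEC, and test existing nanobodies against their relatives. Cross-reactivity is a long shot unless the epitope is conserved, but checking takes only micrograms.

2. Where a solved nanobody, yours or published, binds mainly one short loop of a relative, graft that whole segment onto the target. The target's loop should be similar in length, poorly conserved and functionally dispensable. Cross over where the backbones agree, keep the helical register, add no linkers and copy nearby supporting residues. Adapt the nanobody's framework once for NabFab, and add the elbow nanobody. Transfer across a family is uncertain, so pilot two or three designs on one target.

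3. Where no loop qualifies or the graft fails, design six to eight BRIL fusions for one member of the family, aiming for continuous helices at both junctions. Even these can bend and blur the target, which is why I'd graft first. Use one stock of anti-BRIL Fab, such as BAG2, with the elbow nanobody. Transfer the best position to the relatives, expecting to adjust the junctions by a few residues. Pilot this on a solved target if you can, so that distortion is obvious.

4. Screen in 10 to 50 mL cultures, requiring a sharp peak, a full binder shift and near-normal transport or ligand binding. Scale up only the best two, and collect a few hundred movies to check for detail in the target's helices before committing to a full session. Targets with a sizeable ordered domain or stable oligomer deserve a try unaided.

5. Return to selection if two design rounds fail, or if you need an unmodified protein or a particular conformation. Batch those targets, rank hits by off-rate, and freeze two with different epitopes. NabFab or Legobody can add mass if your scaffold is compatible.

Have one person own constructs and biochemistry and the other grids and processing, with targets staggered in pairs, and outsource the cloning. I'd budget three to four months to establish the families, then aim for six to eight weeks per relative. Start any target outside those families early, since it is likeliest to need the old route.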